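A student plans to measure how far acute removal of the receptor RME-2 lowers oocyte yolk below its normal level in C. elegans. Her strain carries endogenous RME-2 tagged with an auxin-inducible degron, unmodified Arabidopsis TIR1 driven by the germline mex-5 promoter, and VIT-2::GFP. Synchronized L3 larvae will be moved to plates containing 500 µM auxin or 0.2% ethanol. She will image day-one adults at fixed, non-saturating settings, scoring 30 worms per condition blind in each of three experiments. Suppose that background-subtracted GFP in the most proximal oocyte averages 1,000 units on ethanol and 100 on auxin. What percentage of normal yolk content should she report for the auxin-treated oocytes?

Dividing 100 by 1,000 gives 10%, but that is a percentage of normal only if the ethanol worms take up yolk normally. Unmodified Arabidopsis TIR1 often degrades degron-tagged proteins without added auxin, and here it accompanies RME-2 throughout oogenesis. The tag itself could also impair the receptor. Neither effect cancels in the ratio, because both lower the reference meant to represent normal.

Basal degradation varies by target, from slight to severe, so a substantial deficit is credible, although spare receptor capacity might buffer it. If untagged worms read 2,000 units, for example, her controls would already be at 50% of normal and the treated oocytes at 5%. Blinding and fixed imaging settings would not reveal this. By comparison, 0.2% ethanol is unlikely to shift uptake much.

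She should report that auxin lowers oocyte VIT-2::GFP to 10% of the same strain's vehicle control. The percentage of normal cannot be determined from these data and may well be lower. To obtain it, she should image matched VIT-2::GFP worms with untagged RME-2 alongside and divide 100 by their mean. Tagged worms lacking TIR1 would separate tag effects from basal degradation. If that degradation is substantial, TIR1(F79G) with 5-Ph-IAA would give a cleaner acute depletion.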